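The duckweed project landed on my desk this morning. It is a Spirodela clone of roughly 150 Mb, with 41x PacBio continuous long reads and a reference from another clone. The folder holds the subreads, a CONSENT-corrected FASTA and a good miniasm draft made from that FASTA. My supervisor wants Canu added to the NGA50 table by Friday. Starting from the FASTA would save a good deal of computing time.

A rushed table could declare Canu hopeless on duckweed when the fault lay in my skipping its correction step. With CONSENT reads as a substitute, its NGA50 can sink to tens of kilobases, and only about two-thirds of the genome may come out. The good miniasm draft offers no assurance against that.

I will therefore queue the complete Canu pipeline on the subreads today, even if the table is late. A quick trial on a little simulated genome would not justify the shortcut, since it could look healthy and still rank the tools backwards.

The miniasm entry deserves a second row too. Correction helps it on some datasets and fragments it on others, so I will build a draft directly from subreads and polish it before scoring.

Each row will name the whole pipeline. Next to NGA50 I will list misassemblies, base accuracy, assembly size and the amount in contigs exceeding 50 kb, remembering that some differences from the reference will be biological. There is too little evidence to predict the winner for this plant, and I will accept miniasm if those columns favor it.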